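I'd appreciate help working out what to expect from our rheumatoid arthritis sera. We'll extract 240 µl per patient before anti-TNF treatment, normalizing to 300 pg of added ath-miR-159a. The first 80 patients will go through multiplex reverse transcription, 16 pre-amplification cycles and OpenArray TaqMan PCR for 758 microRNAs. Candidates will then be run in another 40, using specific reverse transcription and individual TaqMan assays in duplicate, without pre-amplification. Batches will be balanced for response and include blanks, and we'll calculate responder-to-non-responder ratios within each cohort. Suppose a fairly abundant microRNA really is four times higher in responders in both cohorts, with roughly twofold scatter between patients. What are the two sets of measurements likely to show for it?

Let's write down what we calculate: target Ct minus spike Ct for each patient, then the difference between response groups. Fourfold is about two cycles, and twofold scatter is about one cycle per patient.

The formats could give quite different normalized levels, because multiplex reverse transcription and pre-amplification favour some sequences over others. But we compare the same sequence between groups within one format, so a constant bias cancels. To fail, the bias would have to depend on concentration or response group. A fairly abundant target should be clear of dropout and sampling noise, and 16 cycles normally preserve its relative amounts. Even 90% efficiency in the final PCR would only make a true fourfold difference read as roughly 4.5-fold.

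Next we ask whether the spike cancels too. It is naked plant RNA, whereas our target is carried in proteins or vesicles, so their recoveries may differ. After denaturing lysis, though, that difference should be similar in both groups, and the batches are balanced. The dose is also large, roughly 40 fmol, so we should check that its pre-amplified signal is in range. If it plateaued, we would lose some correction for recovery and gain scatter, but equal serum volumes would still preserve the group ratio. Removing the effect would take a fourfold bias tracking response, and nothing here suggests one.

We should therefore expect both cohorts to show about fourfold higher levels in responders, or a normalized Ct about two cycles lower, even though their absolute values differ. With roughly equal response groups, the standard errors are about 0.22 cycles in discovery and 0.32 in validation. That gives rough 95% ranges of 3 to 5.5-fold and 2.6 to 6-fold, slightly wider with technical noise. Individual patients will overlap, but the difference should be clear in discovery and replicate in validation.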